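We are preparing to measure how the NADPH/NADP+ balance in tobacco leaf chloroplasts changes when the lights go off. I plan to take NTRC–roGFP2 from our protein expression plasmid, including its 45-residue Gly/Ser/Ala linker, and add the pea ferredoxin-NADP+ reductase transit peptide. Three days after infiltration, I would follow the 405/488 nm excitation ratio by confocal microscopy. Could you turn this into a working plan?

Replace the linker with the 30-residue version before you infiltrate anything. In bench experience, the 45-residue sensor fails to accumulate in chloroplasts with that transit peptide, even though it works in vitro and expresses in the cytosol. The shorter one reaches chloroplasts, with essentially the same NADPH response in vitro.

Clone the transit peptide first, followed by NTRC with both catalytic domains, the 30-residue linker and roGFP2. Make a matching inactive control by changing the reductase's four active-site cysteines to serines. Test both purified proteins with 500 μM NADPH, using dimers because the monomer is unresponsive.

In the leaves, check that sensor fluorescence coincides with chlorophyll. Then record the switch to darkness for the sensor and the control, alongside leaves kept in the light for the same time. Calibrate within the chloroplasts using dithiothreitol and peroxide, remembering that the inactive control responds to these too.

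Once the 30-residue sensor's location is confirmed, take the darkness response that the inactive control lacks as your measure of the chloroplast NADPH/NADP+ change.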